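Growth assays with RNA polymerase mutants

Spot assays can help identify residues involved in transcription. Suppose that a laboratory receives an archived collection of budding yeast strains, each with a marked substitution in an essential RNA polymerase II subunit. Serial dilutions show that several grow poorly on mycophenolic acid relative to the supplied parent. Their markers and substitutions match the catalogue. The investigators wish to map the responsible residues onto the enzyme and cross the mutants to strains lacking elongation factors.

A spot assay measures the whole strain, including anything it acquired during construction and propagation. Sequencing one gene reveals neither mutations elsewhere nor a doubled genome, and replicate assays preserve both. The decisive test is therefore to recreate the substitution in a fresh haploid, where even a striking defect may fade or intensify.

Begin with ploidy, before making experimental crosses. Compare DNA content with haploid and diploid references by flow cytometry. Alternatively, dissect a trial cross to wild type together with a cross of trusted strains. Diploidized cells can mate normally, but their triploid progeny yield many inviable spores, which can imitate a lethal genetic interaction. Extensive death unrelated to genotype calls for reconstruction.

A plasmid shuffle offers a rapid second opinion. Introduce the mutant gene into a haploid whose chromosomal deletion is covered by a wild-type plasmid, then remove that cover. Because additional copies can change growth, failure to see the defect settles nothing.

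Firm conclusions require integration. Transform the marked allele into a clean haploid whose functional copy carries a different adjacent marker. Select the new marker, screen for loss of the old, and verify the locus by flanking PCR and sequencing. Introduce the elongation factor deletions afterwards by crossing.

Construct an unmutated control by the same route. Verify ploidy, freeze the isolates early, and assay several independent ones on both drug and drug-free medium. A residue belongs on the functional map once its phenotype reappears in these isolates and segregates with the allele. Before then, the finding describes only the archived strain. Stocks already validated in this way need no reconstruction.

These precautions draw on limited experience with histone mutant libraries and imply no failure rate for other collections. Plating archived and remade strains together shows whether they agree, although disagreement alone neither identifies the cause nor proves the original result wrong.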